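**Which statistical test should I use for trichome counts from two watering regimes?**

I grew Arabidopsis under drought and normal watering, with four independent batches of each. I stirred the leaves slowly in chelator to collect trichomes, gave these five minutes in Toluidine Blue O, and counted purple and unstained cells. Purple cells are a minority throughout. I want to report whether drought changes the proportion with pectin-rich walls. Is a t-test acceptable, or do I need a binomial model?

**Best answer**

A cell enters your purple count only if it contains acidic polysaccharides and the dye has reached them. Gently stirred Arabidopsis trichomes are mostly still pale at five minutes but color by an hour, probably because undamaged walls admit dye slowly. Your counts may therefore reflect how drought affects fragility or permeability, and neither test can separate that from pectin.

Restain before modeling. Mix 20 µL of trichomes in phosphate-buffered saline with 20 µL of 0.02% dye, and plan on at least an hour in the dark. That duration rests on qualitative evidence, so first score aliquots at 5, 30, 60 and 120 minutes. Use one time at which the positive fraction has stopped climbing under both regimes. Include a bead-vortexed aliquot, which should color in five minutes, to check the dye.

Then fit a binomial model that allows for variation between batches, since these are your replicates. Suspect pectin depletion only if Ruthenium Red and the long stain are both weak, and confirm it chemically before reporting it.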